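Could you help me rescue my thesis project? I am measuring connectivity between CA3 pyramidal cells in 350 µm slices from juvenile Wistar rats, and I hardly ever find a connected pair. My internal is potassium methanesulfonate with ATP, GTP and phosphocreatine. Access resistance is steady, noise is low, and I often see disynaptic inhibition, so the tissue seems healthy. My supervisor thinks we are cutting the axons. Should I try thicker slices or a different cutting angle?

Check your pipette solution first. ATP and GTP spilled during the approach may silence excitatory connections before you break in, leaving a rate of 1% or less where you might otherwise find 4–5%. Steady recordings cannot exclude this, and disynaptic inhibition can survive it.

1. Make a second internal without ATP and GTP. Alternate it with your current one in separate slices, matching age, temperature, subregion and cell spacing. This comparison matters most.
2. Aim for roughly 500 tested directions per solution, counting A to B and B to A separately. Keep pressure low, avoid repeated approaches, and watch for rundown without nucleotides.
3. Divide connections by tested directions in each group. Take the ratio of those rates, with an interval that allows for clustering by animal.
4. Fill and trace the cells. Frequent axon-to-dendrite contacts between apparently unconnected cells would argue against your supervisor's explanation.

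A clear rise without nucleotides would indicate masking, though it would not prove spill or identify which nucleotide acts. The evidence is still thin, so let your own comparison decide. Meanwhile, call your figure a detection rate and state the solution.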